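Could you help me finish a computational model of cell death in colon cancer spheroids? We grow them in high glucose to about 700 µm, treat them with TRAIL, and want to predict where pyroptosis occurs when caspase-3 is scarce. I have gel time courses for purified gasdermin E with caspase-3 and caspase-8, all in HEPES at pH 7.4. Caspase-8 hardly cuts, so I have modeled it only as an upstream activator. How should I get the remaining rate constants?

Keep a direct caspase-8 reaction in the model for now. Large spheroids accumulate lactic acid, and their inner cells may acidify. At pH 6.5, caspase-8 becomes markedly better at cutting gasdermin E at Asp270, the bond that caspase-3 attacks, and acidified cells apparently can do without caspase-3. Your model could therefore miss pyroptosis in the core.

Start by measuring intracellular pH at several depths during treatment with a calibrated sensor. Then rerun both enzymes at pH 7.4, 7.0 and 6.5, extending that range if your readings require it. Begin with 100 nM enzyme and 2 µM substrate. Include enzyme-free tubes throughout, plus inhibitor and D270A controls at the lowest pH.

For each condition, calculate kcat/Km ≈ −ln(1 − f)/(E × t) from the cleaved fraction f, active enzyme concentration E and time t. This requires incomplete digestion and substrate well below Km. Give each spheroid layer the constants for its own pH.

You need your own numbers because support for this effect is sparse and qualitative. Finally, test the predictions in spheroids depleted of each caspase separately.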